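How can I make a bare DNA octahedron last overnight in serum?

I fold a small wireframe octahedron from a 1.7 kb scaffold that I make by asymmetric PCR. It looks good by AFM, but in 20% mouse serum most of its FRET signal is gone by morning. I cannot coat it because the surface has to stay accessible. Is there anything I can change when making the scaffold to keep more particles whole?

Best answer: Serum survival depends on both nuclease resistance and correct folding, and phosphorothioate linkages buy the first at a growing cost to the second. Make the scaffold with 15–20% α-thio-dNTPs, starting with 40 µM thio and 160 µM normal for each nucleotide. Expect roughly twice as many intact particles at ten hours. Don't push toward the polymerase's limit, because folding suffers at 35% and is poor at 50%, while PCR still works. Extra staples are unlikely to help. The optimum is approximate, so check AFM images and survival against unmodified octahedra.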